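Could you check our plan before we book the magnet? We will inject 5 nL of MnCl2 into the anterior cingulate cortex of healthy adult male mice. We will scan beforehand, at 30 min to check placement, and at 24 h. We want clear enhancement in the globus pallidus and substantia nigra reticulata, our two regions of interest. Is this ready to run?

People usually fret about injections landing a millimetre off and labelling other targets, but your placement scan will catch that.

I did pause at the day between dose and readout, since a response that rises early can wash away over such a stretch. For that to cost you signal, removal must overtake supply in the region being measured. It probably does so in the locus coeruleus, which, despite lying far back in the brainstem, enhances by 6 h and weakens by 24 h as the cortical deposit disappears. Distance alone would therefore not justify your timing.

Your choice of regions does. After this kind of injection, the globus pallidus and substantia nigra reticulata both gain between 6 and 24 h, possibly because the heavily loaded striatum keeps feeding them. Book it as planned, align and normalise the images, and express the 24 h signal as a percentage increase over the 30 min value.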